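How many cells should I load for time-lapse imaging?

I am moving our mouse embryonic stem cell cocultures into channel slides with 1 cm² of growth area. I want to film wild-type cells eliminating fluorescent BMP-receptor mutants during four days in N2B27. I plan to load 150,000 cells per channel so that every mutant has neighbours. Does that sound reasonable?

Load about 20,000 in total. Elimination works best in sparse cultures, since it depends on proline from the medium turning off the stress response that keeps mutants alive. A packed channel holds little medium and may exhaust its proline, leaving you few deaths to film. Exchange the medium, containing 0.2 mM proline, every day. Not every lab sees this density effect, so try 10,000 and 40,000 too, alongside matched mutant-only channels. Film at the density that gives healthy controls and the largest day-four value of 1 − (mutant fold increase mixed / mutant fold increase unmixed).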